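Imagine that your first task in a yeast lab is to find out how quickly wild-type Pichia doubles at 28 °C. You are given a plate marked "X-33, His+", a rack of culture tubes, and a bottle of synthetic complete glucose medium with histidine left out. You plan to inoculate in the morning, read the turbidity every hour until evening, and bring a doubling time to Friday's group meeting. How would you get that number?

You probably want to take logarithms and draw a line. We will, but the biggest decision comes earlier, when you fill the tubes. Leave histidine out of that medium and X-33 grows more slowly. The difference is at its worst on day one, which is your whole experiment. All that "His+" promises is that the cells will grow. It makes no promise about speed.

Why would this happen? The family tree runs from Y-11430, through the histidine-requiring mutant GS115, to X-33. Along the way, residue 557 of His4 goes from cysteine to arginine to glycine. So the original enzyme never came back, and perhaps the replacement works less well. I say perhaps, because over seventy other mutations came along too.

Here is what you do. First, ask for Y-11430. Next, set up four groups of replicate tubes, so that each strain grows with histidine and without it. Start them alike, and read them often enough, and for long enough, to tell the initial wait from the exponential climb. We don't yet know how the slowdown divides between those two. Now draw your line through the natural log of OD against time, using only the climb. The doubling time is 0.693 divided by the slope.

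Then look at who responded. If it was only X-33, your stock has a histidine limitation of its own. If both responded by the same amount, think of a general nutritional effect. If neither did, histidine isn't measurably limiting in your tubes. Try a larger dose as well, because the amount needed hasn't been worked out, and don't assume that you have reached top speed.

Does feeding X-33 make it wild type? It does not. Even on rich medium, it is more sensitive to Congo red than its ancestor. So on Friday, present Y-11430 as this lineage's wild type, and show X-33 beside it with the supplement stated.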